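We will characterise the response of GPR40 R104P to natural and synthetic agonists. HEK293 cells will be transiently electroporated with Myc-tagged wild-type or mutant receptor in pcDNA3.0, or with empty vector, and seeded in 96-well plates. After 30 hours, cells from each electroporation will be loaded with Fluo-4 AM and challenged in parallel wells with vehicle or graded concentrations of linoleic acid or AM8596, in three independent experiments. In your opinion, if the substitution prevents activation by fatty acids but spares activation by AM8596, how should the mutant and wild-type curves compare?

The comparison depends on linoleic acid reaching the receptor and raising calcium only through it, so I would first consider what else it does in the well. As an amphiphile, it can disturb membranes and mobilise calcium independently of GPR40, mainly at tens of micromolar and above. That could give a dead mutant an apparent response. To obscure your result, however, it would have to rival the receptor signal across the useful range. GPR40 usually responds from the low micromolar range, and your empty-vector cells will expose any rise at the top doses.

Delivery also matters. Albumin or residual serum binds linoleic acid, plastic adsorbs it, and any Pluronic left from dye loading can sequester some. These losses shift apparent potency, but they apply equally to both receptors and cannot selectively flatten the mutant curve. Washing into serum-free buffer and using fresh dilutions with matched solvent should keep them manageable.

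Finally, separate electroporations, or the proline itself, could give different surface expression. That might lower the mutant's maximum or shift its curve rightwards. But both agonists are tested on the same batch of cells, so a near-normal AM8596 response would make poor expression an unlikely explanation for complete loss of the fatty acid response. Surface Myc staining, if the tag is extracellular, would help interpret a partial loss.

Under your hypothesis, wild type should give concentration-dependent calcium responses to both agonists. The mutant's linoleic acid curve should be essentially flat, overlapping empty vector, including any nonspecific rise at the highest doses. Its AM8596 curve should be sigmoidal and clearly above empty vector, with an EC50 and maximum close to wild type if activation is fully spared and surface expression is similar. Loss of both responses would instead point to a general defect in signalling or trafficking.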